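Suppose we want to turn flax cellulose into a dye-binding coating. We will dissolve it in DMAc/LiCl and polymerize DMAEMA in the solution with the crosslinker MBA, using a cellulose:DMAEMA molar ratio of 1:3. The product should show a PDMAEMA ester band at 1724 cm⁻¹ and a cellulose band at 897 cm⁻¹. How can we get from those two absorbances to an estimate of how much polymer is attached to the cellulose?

The customary route is to precipitate everything in water, wash it and treat the band ratio as grafting, but an ester absorbs whether or not its chain is attached. A better route follows from what the solid contains.

Where absorbance is proportional to amount, the ratio is R = kP/C. Here P is the mass of PDMAEMA, C is the mass of cellulose, and k is a calibration constant.

At 1:3 in DMAc/LiCl, this polymerization forms separate microgel particles roughly 30 µm wide. Call their mass M, and call all other retained PDMAEMA Q. Direct precipitation collects both, and water washing leaves the particles in place, so:

R(direct) = k(M + Q)/C.

Removing the particles takes away no cellulose that infrared can detect, which gives:

R(separated) = kQ/C.

Dividing the first expression by the second gives:

R(direct)/R(separated) = 1 + M/Q.

Expect this factor to be around ten to twenty. The particles thus account for about nine-tenths or more of the direct reading, and no improvement in calibration can correct for them. They must be removed while the cellulose is still dissolved, which fixes the order of work.

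1. Dilute the mixture fivefold with DMAc/LiCl, thinning it without precipitating cellulose.
2. Centrifuge for 10 minutes at 1,448 × g to settle the particles.
3. Filter the supernatant through a 10–16 µm sinter to catch stragglers.
4. Precipitate the filtrate in water, wash, dry and measure R.

Finally, Q is the sum of any grafts, fine gel and trapped chains, and the spectrum cannot apportion it. Estimate carry-over by taking a blend of cellulose solution and separately polymerized DMAEMA/MBA through the same four steps. Obtain k from blends of known composition, and calculate 100 × R(separated)/k as grams of retained polymer per 100 g of cellulose.

For the flax coating, we will report that figure beside the blank as an upper estimate of grafting.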